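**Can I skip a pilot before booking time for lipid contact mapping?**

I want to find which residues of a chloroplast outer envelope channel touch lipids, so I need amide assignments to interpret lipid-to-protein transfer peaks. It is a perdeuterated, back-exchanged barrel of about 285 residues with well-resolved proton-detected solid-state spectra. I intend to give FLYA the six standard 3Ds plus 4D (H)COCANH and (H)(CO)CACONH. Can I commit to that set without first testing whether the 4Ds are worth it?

Yes, that is the right set to book in advance. For a barrel of this size, the six alone should give confident assignments for around a quarter of the residues, leaving most contacts unidentified. A complete 4D pair roughly doubles the coverage, and more spectra add far less. Those fractions come from a single protein, so treat them as planning figures. Record both 4Ds, verify FLYA's assignments in the spectra, and design the contact map around roughly half the sequence, marking the unassigned residues as unknown.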